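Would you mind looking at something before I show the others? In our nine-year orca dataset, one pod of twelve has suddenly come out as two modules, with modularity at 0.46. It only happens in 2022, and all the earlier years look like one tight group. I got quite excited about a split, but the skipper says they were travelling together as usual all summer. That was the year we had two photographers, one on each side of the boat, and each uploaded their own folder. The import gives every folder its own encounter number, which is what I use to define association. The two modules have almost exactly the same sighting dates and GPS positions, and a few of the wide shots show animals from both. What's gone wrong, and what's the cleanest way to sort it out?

The split is almost certainly an import artefact. Each real encounter received two numbers, so whales photographed on opposite sides of the boat were scored as apart. If animals tended to keep to one photographer's side, that would produce two modules. The matching dates and positions, the wide shots and the skipper's account all point to one pod.

I'd fix it at the encounter level:

1. Keep the original data, and make a lookup table linking each folder to its real encounter. Use the boat log, or the same date with overlapping times and positions, checking first that the camera clocks agree.

2. Pool the identifications, counting each whale once per encounter and including those identifiable in the wide shots.

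3. Apply the same rule to all nine years, then recalculate associations and modularity. I'd expect 2022 to look like the rest.

4. Change the import so that photographer and encounter are separate fields.

For a quick check today, tabulate module against photographer, then rerun 2022 with the date as your grouping variable. If the modules collapse, you have your answer, and daily grouping is a reasonable fallback if encounters can't be reconstructed. I'd only revisit a real split if it survives merging.

Show the others the networks from before and after the fix, since anyone using the 2022 encounter counts or group sizes will be affected too.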